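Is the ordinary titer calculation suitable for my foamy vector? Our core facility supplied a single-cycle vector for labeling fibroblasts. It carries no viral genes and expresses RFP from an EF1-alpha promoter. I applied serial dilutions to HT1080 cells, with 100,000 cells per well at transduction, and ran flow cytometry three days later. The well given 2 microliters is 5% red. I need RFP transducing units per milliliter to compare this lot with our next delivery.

Yes, the ordinary calculation applies.

Foamy virus titers can greatly undercount infected cells when detection depends on Tas, either through an indicator line or through a marker linked to Tas. Expression of Tas has to start from a weak internal promoter, and many infected cells show no Tas activity. Your vector has no Tas gene, and EF1-alpha drives the color you are counting directly. Red cells are therefore the right measure of RFP transducing units.

1. Gate on live single cells and set the red threshold with untransduced HT1080 cells. Subtract any appreciable background.

2. Choose wells with roughly 1% to 20% red cells, favoring the lower part of that range. At higher doses, more cells receive several vector copies but still count only once.

3. Multiply the cell number at transduction by the red fraction, then divide by the volume of undiluted stock in milliliters. If your 2 microliters refers to undiluted stock, that is 100,000 × 0.05 / 0.002, or 2.5 million transducing units per milliliter. If it was diluted first, multiply by the dilution factor.

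4. Check that you recorded enough events. At 5% red, 10,000 cells supply about 500 positives, giving a relative counting error of 4% to 5%.

5. Confirm that neighboring dilutions give similar titers. Halving the dose should roughly halve the red fraction. Average the estimates within that linear range, and report the spread among replicate wells.

6. Record the cell line, culture volume and readout day, and keep them the same for the next lot. If possible, run a frozen aliquot of this lot beside it.

Report the result as RFP transducing units per milliliter on HT1080 cells at three days. There is no reason to multiply it by a factor for Tas-inactive infections or to add a second reporter.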